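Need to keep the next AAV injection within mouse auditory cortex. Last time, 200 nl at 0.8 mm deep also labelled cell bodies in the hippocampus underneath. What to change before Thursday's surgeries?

Drop to about 50 nl and inject 0.5 to 0.6 mm below the pia. At 0.8 mm you're near the white matter, and 200 nl can easily spread through it into hippocampus.

Use a glass pipette with a 20 to 30 µm tip, deliver at 10 to 20 nl/min, and wait ten minutes before withdrawing slowly. Zero on the pia and let any dimpling relax. For more coverage, use two small injections about 0.4 mm apart.

Before Thursday, check the track in your old sections. If it reaches white matter, correct your depth or angle. If it ends well within cortex, volume was the likely culprit. Should 50 nl still label hippocampus, dilute the virus three to fivefold, especially with AAV1, which can spread transsynaptically at high titre.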